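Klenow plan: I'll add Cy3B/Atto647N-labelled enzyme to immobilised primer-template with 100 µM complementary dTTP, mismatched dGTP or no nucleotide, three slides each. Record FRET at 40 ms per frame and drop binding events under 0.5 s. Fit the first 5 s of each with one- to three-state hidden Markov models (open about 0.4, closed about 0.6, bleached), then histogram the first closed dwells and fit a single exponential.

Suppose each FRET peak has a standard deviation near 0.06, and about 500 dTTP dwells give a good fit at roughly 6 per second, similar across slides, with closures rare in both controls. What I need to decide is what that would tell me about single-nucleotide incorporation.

Let's start with what hidden Markov fitting needs. It suits signals like ion channel records, with distinct levels, roughly memoryless switching and dwells spanning several samples. Our levels are 0.2 apart, or about 3.3 standard deviations, and the mean closure lasts about 170 ms, or four frames, so we meet those needs reasonably well.

Could missed brief dwells distort the rate? About a fifth of closures will be shorter than one frame, but removing the start of an exponential leaves its decay constant unchanged, provided we fit above the detection limit. Noise crosses the midpoint in roughly 5% of frames, but the model penalises isolated jumps. If false closures were common enough to drive our fit, they would also fill the controls. Refitting from 80 ms upwards should change little.

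Could we be timing bleaching or unproductive closures? Bleaching has its own state and would need to occur within a fraction of a second to compete, which is unlikely for these dyes under normal imaging. With an extendable primer and ample correct nucleotide, a sustained first closure should usually be productive, although FRET doesn't see the bond form.

We can therefore read this as correct-nucleotide-dependent closure during incorporation, with its duration dominated by one slow step at roughly 6 per second. Two comparably slow sequential steps would instead give a peaked histogram. The rate describes passage from closing to reopening, and leaves open whether the slow step is chemistry or a rearrangement before or after it.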